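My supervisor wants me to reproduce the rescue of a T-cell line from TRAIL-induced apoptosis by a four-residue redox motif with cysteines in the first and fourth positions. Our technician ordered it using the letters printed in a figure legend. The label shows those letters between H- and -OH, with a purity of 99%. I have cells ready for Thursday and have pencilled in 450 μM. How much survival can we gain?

That H- and -OH means both terminal cysteines are uncapped. The legend may have abbreviated an acetylated, amidated peptide, so I will check the methods and order that form. However pure our vial is, I should expect damage rather than rescue at 450 μM. The evidence for this is sparse, so I will titrate both forms alone from 10 to 600 μM under assay conditions. Viability is 100 × (treated − blank)/(untreated − blank). The rescue test will wait for reduced, capped peptide at doses leaving roughly 90% or more.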